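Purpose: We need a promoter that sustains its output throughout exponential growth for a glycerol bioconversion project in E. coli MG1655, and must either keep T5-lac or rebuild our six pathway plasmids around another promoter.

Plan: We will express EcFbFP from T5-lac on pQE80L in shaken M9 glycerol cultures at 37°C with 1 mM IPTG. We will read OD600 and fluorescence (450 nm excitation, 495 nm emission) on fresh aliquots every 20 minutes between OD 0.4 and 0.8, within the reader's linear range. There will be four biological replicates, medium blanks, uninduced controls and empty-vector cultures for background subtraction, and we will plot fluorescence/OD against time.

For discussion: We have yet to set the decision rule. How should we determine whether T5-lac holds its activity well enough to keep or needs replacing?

Before setting a cutoff, we should ask whether fluorescence/OD could fall while T5-lac works steadily. The signal depends on the reporter being made, surviving and binding FMN. We are driving a foreign protein hard from a multicopy plasmid in minimal glycerol, where cells must make all their own flavin. Some of it could stay dark, and some could be degraded. Either would resemble a fading promoter, and neither would show in our uninduced or empty-vector cultures. Correcting for growth dilution would not separate these explanations.

We do not know how large those effects will be, but six rebuilds should not rest on this reporter alone. We should put YFP behind T5-lac in the same vector and grow it alongside under identical conditions. It needs no flavin, and shaking supplies the oxygen it needs to mature. Inducing both several doublings before the first reading will let their levels settle.

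We keep T5-lac if YFP per OD holds steady, whatever EcFbFP does. We replace it only if YFP also falls substantially across our four replicates while growth remains exponential.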